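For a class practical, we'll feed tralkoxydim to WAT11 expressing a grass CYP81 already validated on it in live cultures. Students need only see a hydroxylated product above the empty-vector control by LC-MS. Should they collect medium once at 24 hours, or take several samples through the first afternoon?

Poor expression would be most people's worry, but this strain is already validated.

Waiting a day does give cells time to consume an initial product. If onward oxidation is fast enough and irreversible, none remains to be seen. That is the trouble with pinoxaden, for which these cultures yield the acid and no detectable alcohol.

Your substrate, though, is tralkoxydim, whose hydroxylated product is readily detected after 24 hours with CYP81s in this yeast. The disappearance depends on the substrate, and you are working under conditions where the peak is known to persist. An afternoon series would add work without changing the answer.

Have the students collect once at 24 hours, extract the ion 15.995 Da above the parent, and compare it with the control.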